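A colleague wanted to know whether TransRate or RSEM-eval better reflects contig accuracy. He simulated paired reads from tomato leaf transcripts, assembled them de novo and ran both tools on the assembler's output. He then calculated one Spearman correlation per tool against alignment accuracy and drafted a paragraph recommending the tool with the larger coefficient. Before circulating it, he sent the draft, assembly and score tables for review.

An accurate contig can receive a bottom score when a longer contig that contains it takes its reads. Both tools allocate shared reads probabilistically, and penalizing the redundant copy is reasonable. Alignment accuracy does not measure redundancy, however, so these rows can depress one tool's correlation much more than the other's. The draft's recommendation could reverse without them, and it needs the following work.

First, pair contigs with true transcripts by reciprocal best alignment. Use F = 2PR/(P + R), with P as correct bases per contig base and R as correct bases per transcript base. Tally unpaired contigs separately, since they are not necessarily wrong.

Next, plot each score against F and look for a bottom band reaching into high accuracy. Flag TransRate's minimum value and, as a starting rule, RSEM-eval impact scores at or below zero. Check that rule against assigned read counts, and clamp scores only in the figures. Verify that accurate flagged contigs have almost no reads and lie within other contigs, because real misassemblies also score badly.

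The essential revision is to make the comparison twice. Compute both Spearman correlations on every paired contig, with average ranks for ties. Then drop each contig flagged by either tool and recompute, so that the tools still face identical rows. Set the analyses side by side, each with its contig count, two coefficients and their difference with a paired bootstrap interval. Give the flagging rules and each tool's flagged total.

The first analysis describes the scores as delivered, and the second describes grading among read-supported contigs. The second cannot stand alone, because it selects on the scores under test. If both favor the same tool, recommend it for this assembly, without assuming that the result holds for other assemblers. Otherwise, write that the ranking depends on bottom-scored contigs.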